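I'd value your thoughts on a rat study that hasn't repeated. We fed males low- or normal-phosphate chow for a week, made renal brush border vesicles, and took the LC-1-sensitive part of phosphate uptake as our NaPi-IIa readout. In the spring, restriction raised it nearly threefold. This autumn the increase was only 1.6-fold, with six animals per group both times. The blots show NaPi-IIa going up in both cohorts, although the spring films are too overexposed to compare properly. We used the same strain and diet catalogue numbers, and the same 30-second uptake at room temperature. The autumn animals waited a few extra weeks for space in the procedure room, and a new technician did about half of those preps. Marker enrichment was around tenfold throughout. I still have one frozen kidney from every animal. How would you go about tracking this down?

My best bet is age. Young, growing rats adapt most strongly to phosphate restriction, and a few weeks can blunt that. Next comes vesicle quality, since tenfold enrichment shows purity but not sealing. After that, I'd suspect a different diet lot or a weak LC-1 stock.

Start by plotting absolute uptake per animal against body weight, marked by diet and technician. Higher autumn controls would suggest a shifted baseline, while low values from one person point to the preps. Check whether that person handled mostly restricted animals. If uptake remaining with LC-1 has risen, compare fresh and old stocks.

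Then have one person prepare membranes from half of each frozen kidney, mixing cohorts within batches. Blot for NaPi-IIa within the linear range, normalizing to total protein and a pooled reference. Weaker autumn induction points to age or diet, so have leftover chow analyzed for phosphorus. Equal induction points to the vesicles or assay. Trust these blots over uptake from frozen tissue, since storage times differ.

If that doesn't settle it, run both ages together, six per diet, with one lot of each chow and fixed feeding and collection times. Include a glucose overshoot to check sealing, and measure phosphate uptake at 5 to 10 seconds, because 30 seconds can underestimate your most active preps. LC-1 also blocks NaPi-IIb and NaPi-IIc. Their share is probably small in rats, but you can check by running the selective NaPi-IIa inhibitor BAY-767 alongside it.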